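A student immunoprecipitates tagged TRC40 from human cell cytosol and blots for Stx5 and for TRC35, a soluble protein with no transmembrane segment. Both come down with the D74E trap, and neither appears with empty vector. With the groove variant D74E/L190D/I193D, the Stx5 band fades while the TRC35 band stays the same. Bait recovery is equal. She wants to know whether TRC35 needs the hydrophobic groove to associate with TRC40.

TRC40's groove holds transmembrane segments, so mutations in its lining report on partners that place such a segment there.

**Question 1. When can continued binding to L190D/I193D mislead?**

It can mislead when the partner is tail-anchored and has a central transmembrane histidine, as golgin-84 does. The aspartates create a negative patch that may accommodate such a segment while excluding ordinary ones, although this explanation is unproven. For those proteins, one tests D74E/L190K/I193K before claiming groove independence.

**Question 2. Does that concern apply to TRC35?**

It does not. TRC35 has no transmembrane segment for an altered groove to select. The fading Stx5 band also shows that the mutations disrupted ordinary client binding in this preparation. The student has no reason to add the lysine construct.

**Question 3. How should she analyze and report the blot?**

She should divide each partner's signal by its bait signal and compare the variant with D74E across replicates. An unchanged TRC35 ratio supports the usual conclusion that its association does not require an intact groove. Co-purification alone leaves open whether the contact is direct.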